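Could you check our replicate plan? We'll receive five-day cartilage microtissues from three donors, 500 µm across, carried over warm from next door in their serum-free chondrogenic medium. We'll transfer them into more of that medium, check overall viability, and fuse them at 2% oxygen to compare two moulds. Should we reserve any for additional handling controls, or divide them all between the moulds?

A single viability figure invites a question, because an average can bury severe harm to one part beneath the health of the rest. In virus-infected plants, for instance, a combined symptom score can hide a large drop in yellowing because leaf curling persists.

The corresponding trouble in cartilage begins at thawing. Dilution from freezing solution into serum-free medium can kill the outer cells, presumably because protein falls abruptly. The living interior keeps viability high while those surfaces become lasting, matrix-poor seams.

That requires a thaw and a change of solution, and your microtissues undergo neither. They arrive live and stay in the same medium. Transfer them directly, do your usual viability check, and divide the remainder equally between the moulds within each donor. Treat donors as your three biological replicates, with no additional handling arm.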